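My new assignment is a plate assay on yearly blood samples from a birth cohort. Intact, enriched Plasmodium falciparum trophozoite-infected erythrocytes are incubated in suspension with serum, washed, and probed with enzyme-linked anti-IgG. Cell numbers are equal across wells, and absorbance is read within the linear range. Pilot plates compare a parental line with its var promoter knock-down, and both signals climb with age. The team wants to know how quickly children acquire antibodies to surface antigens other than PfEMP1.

Plotting knock-down absorbance against age is tempting, but that curve could rise simply because anti-PfEMP1 antibodies rise. The line apparently still displays some PfEMP1, which may attract around half of the IgG it captures. Halving every reading won't fix this, since the proportion could vary between children and visits.

Each sample therefore needs wells of knock-down cells cleared of that remnant, unless I can obtain a matched SBP1 knockout.

1. I will expose intact cells to trypsin at 10 µg/mL for 15 minutes at 37 °C, then inhibit and wash. Keeping the dose low is essential, because RIFINs reportedly survive it but are digested at 1 mg/mL.
2. I will run mock-treated parental and knock-down cells on the same plate.
3. I will subtract uninfected-cell wells, followed by each preparation's mean with naive sera.
4. I will plot the digested knock-down value, T, against age. With parental value P, the PfEMP1 share is (P − T)/P.

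Support for this correction is limited and comes from cytometry. Before using precious samples, I'll blot for RIFIN and STEVOR survival, including a high-dose cleavage control and an intracellular protein to show that the cells stayed intact.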